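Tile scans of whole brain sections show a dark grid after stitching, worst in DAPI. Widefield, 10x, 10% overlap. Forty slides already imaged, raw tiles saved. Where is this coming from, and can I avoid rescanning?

This is almost certainly uneven illumination (vignetting), and you should be able to fix it from the raw tiles. Each tile is dimmer at its edges, which stitching turns into a grid. DAPI often suffers most because the optics are less uniform near UV.

- Install BaSiC in Fiji and estimate a flat field for each channel from a few hundred tiles, pooled across slides imaged with the same settings. Leave out saturated and mostly empty tiles.
- Check that the estimate is a smooth gradient. If you can see anatomy, add more varied tiles.
- Apply that profile to copies of all matching tiles, with baseline drift correction off to preserve real regional differences.
- Restitch with linear blending, and check one slide before batching all forty.

If the grid persists, image a uniform fluorescent slide with the same objective and filters, and take the median of about 20 fields. Subtract a dark frame from both this reference and your tiles, then divide the tiles by the reference normalized to its mean.

Sharp dark strips only on edges already exposed by a previous tile indicate bleaching instead. In that case, keep the first-acquired tile's pixels in each overlap.

For future scans, check the lamp or light guide alignment, crop the camera field slightly and use 15 to 20% overlap.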